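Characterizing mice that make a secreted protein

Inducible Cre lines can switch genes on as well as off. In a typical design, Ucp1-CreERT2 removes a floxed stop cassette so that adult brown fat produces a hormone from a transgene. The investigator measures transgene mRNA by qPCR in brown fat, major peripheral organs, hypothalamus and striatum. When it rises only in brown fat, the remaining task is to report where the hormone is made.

Such a panel omits the choroid plexus, where this highly selective driver can recombine in a small fraction of cells. Adding likely organs may miss it too. Choose PCR samples only after crossing the driver to a fluorescent reporter, inducing under matched conditions and surveying the body, including sections through intact ventricles. Then assay each labeled site separately for the transgene's mRNA. That check matters because the plexus evidence is scant and qualitative, and loci recombine unequally. Without a survey, report the tissues measured and identify choroid plexus as a described but untested site.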